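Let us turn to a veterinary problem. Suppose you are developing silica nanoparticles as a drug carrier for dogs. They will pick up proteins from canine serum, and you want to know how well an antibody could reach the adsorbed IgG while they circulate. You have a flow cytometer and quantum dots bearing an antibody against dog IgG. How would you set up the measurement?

A quick stain in buffer could badly overstate that access. With human coronas on silica, 50% serum leaves only about 5–20% of the buffer signal, even without free IgG. For dogs, that is a risk to check.

Titrate your probe in buffer and in IgG-depleted canine serum. Read unwashed, with many particles per event at one fixed concentration, and compare plateaus. If serum reads lower, try it only before labelling, which reveals lost or covered epitopes, and only afterwards, which reveals optical interference or probe loss. If neither lowers the signal, serum hinders binding. Report each value with its medium.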